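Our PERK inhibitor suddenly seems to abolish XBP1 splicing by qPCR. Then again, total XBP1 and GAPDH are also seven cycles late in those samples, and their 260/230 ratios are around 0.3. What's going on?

Most likely, guanidine or phenol carried over from the extraction is inhibiting your reverse transcription or PCR. Seven cycles is roughly a 130-fold loss of signal, enough to push the less abundant spliced XBP1 below detection. These samples can't tell you about splicing yet, and a PERK inhibitor wouldn't be expected to abolish it, since IRE1 is responsible.

The quickest check is to dilute one bad and one good RNA tenfold, then repeat the reverse transcription and GAPDH qPCR alongside the undiluted samples. Clean RNA should come up about 3.3 cycles later.

- If the bad sample shifts much less, or comes up earlier, you have inhibition. Use a cleanup column, or precipitate with 0.1 volume of 3 M sodium acetate, 2.5 volumes of ethanol and glycogen, then wash twice with 75% ethanol.
- If it shifts normally, you probably have much less RNA than you thought. Phenol inflates A260, and dilute RNA gives poor 260/230 ratios anyway. Measure by Qubit and match inputs. If yields are low only with the drug, check for cell loss, because blocking PERK can kill ER-stressed cells, and harvest earlier or lower the dose.
- If it shifts normally and the amount is adequate, check integrity on a gel or TapeStation. Degraded RNA means collecting fresh samples.

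For the next extraction, process treated and control samples together in mixed order, so a bad batch can't masquerade as a drug effect. With TRIzol, leave some aqueous phase behind and add a second ethanol wash. With columns, add an extra wash and a dry spin.

Once GAPDH is back within about a cycle of your controls, express spliced XBP1 relative to total XBP1, with a stressor-only positive control. If splicing is still reduced, confirm it by conventional RT-PCR across the 26-nucleotide intron on a 3% gel, then try a structurally different PERK inhibitor to see whether the effect is off target.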